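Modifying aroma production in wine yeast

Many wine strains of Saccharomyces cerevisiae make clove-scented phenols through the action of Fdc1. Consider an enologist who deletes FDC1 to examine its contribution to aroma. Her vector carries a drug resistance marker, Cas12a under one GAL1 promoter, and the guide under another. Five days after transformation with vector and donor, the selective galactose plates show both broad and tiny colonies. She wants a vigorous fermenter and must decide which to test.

She should begin with the tiny ones. Repeated GAL1 promoters allow recombination within the vector, which is thought to remove editing functions while preserving resistance. Relieved of nuclease expression and break repair, such cells form broad colonies that often retain the target gene. Vigor on this plate is thus a poor guide to a useful strain.

The procedure is to pick about ten small, separate colonies, identify deletions by PCR from outside the donor arms, and confirm them by sequencing. Growth is judged after plasmid removal. Because the rule rests on a few related vectors, a new one warrants genotyping several broad colonies too.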